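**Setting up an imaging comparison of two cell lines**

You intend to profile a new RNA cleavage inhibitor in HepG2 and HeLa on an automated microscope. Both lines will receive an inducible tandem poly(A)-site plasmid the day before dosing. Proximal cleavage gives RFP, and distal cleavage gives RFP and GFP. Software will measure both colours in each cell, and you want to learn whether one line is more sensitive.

**Likely problem:** The lines may look equally sensitive when they are not. Transient delivery understates their difference in proximal usage and in response to JTE-607, so expect the same risk with a new compound. A microscope reads the same reporter output as a cytometer, and imaging more cells will not restore the gap.

**False reassurance:** Smooth dose curves are no safeguard, since transient reporters still register inhibition within a line.

**Remedy:** Integrate the cassette with piggyBac. With a vector supplying rtTA and hygromycin resistance, one option is to co-transfect transposase, add 400 µg/mL hygromycin B a day later, and select for at least 4 days beside a no-transposase control. Prepare independent pools, plus pools lacking the proximal site, in both lines. Add 2 µg/mL doxycycline with your dose series and image after 24 hours. Calculate background-corrected log2(RFP/GFP) in live, two-colour cells, and compare each line's drop from its vehicle value.

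**Decision:** Call one line more sensitive only if its integrated pools respond more and endogenous isoform ratios shift further in that line too.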